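A neurologist would naturally read low spinal fluid protein alongside high MRI diffusivity as evidence of one disease process. Yet enlarged brain cavities possibly produce both, by diluting the protein and mixing fluid into the image measurements.

Likewise, lung cultures that pass nanoparticles sooner look like better transporters. They may just have a shallower film of surface liquid for the particles to cross. In each case, physical dimensions may be inflating a supposedly biological score.

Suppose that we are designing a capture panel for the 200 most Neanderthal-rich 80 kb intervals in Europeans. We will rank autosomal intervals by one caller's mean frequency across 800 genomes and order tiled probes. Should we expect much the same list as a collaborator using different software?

Our physical dimension is tract length. Where recombination is low, longer tracts are more readily called, probably lifting those intervals up the ranking and displacing deserving ones.

Do not count on matching lists. Neanderthal maps agree weakly at tens to hundreds of kilobases, and well only above several megabases. Before ordering:

1. Run several callers, with both mean posteriors and thresholded calls.
2. Measure their agreement at each scale with Haar wavelets.
3. Correlate each map with recombination. Some callers and thresholds give negative fine-scale values, which should be treated as suspected artifacts.
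4. Prefer intervals supported by every version, and label even these provisional, since callers can share biases.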